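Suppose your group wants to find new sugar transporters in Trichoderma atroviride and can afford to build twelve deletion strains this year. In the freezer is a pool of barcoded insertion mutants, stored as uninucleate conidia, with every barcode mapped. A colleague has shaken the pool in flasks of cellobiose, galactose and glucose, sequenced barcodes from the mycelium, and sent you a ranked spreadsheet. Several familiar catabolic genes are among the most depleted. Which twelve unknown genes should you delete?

Hyphae grow and fuse without separating into cells that remix. Lucky germlings may therefore dominate a flask, whereas sporulation repackages nuclei into mixable units. Expect replicate fitness correlations near 0.1 from liquid mycelium and 0.6 from plate-grown conidia. Familiar genes can surface even when most of your ranking is noise.

So before building strains, correlate those replicates and rescreen from spore to spore. Revive the pool on supplemented rich agar. Divide fresh conidia among a starting reference, test-sugar plates and matched glucose plates. When new conidia mature, after about 84 hours at 28 °C, mix each replicate's harvest and sequence its barcodes.

Compute log2(final relative abundance / reference relative abundance), averaging within genes. Require fitness below −1.5 and fitness divided by standard error below −3, against both the start and glucose. Glucose filters out mutants that sporulate badly everywhere.

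Spend your twelve deletions on genes backed by several insertions or both formats. Pilot first, because the mechanism is unproven and the evidence comes from a single library.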